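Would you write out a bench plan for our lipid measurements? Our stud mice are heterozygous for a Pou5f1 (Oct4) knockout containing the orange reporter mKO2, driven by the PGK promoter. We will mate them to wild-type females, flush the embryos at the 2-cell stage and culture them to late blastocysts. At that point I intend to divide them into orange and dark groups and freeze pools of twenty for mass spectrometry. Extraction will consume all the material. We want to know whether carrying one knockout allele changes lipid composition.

Your fluorescence sort is suitable as it stands. Trouble with this line arises earlier in development: in mouse embryos, the paternally inherited PGK-mKO2 reporter at Pou5f1 is weak until the 8-cell stage, so a dark embryo at that age can still be a carrier. You will collect embryos during that period, but you will only judge their colour as late blastocysts, well after the reporter has brightened.

1. Set up the matings and record the plug dates. Each embryo has about a one in two chance of inheriting the allele, so allow roughly forty late blastocysts for each pair of pools, plus extra for culture losses and uneven splits.

2. Flush the 2-cell embryos and culture them under the same conditions, keeping track of their litters. Leave them unsorted for now.

3. When they reach the late blastocyst stage, select embryos by the same morphological criteria throughout. Do this in transmitted light, so that colour cannot influence which ones you keep.

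4. View them with a filter set suited to mKO2, using fixed settings and brief exposures. Move orange embryos into one drop and dark embryos into another.

5. Label the orange group as heterozygous and the dark group as wild type. The mothers carry no reporter, so their eggs contribute no fluorescent protein to noncarriers.

6. Wash both groups identically to remove medium and oil, which would contribute to the lipid signal. Keep some of the final wash as a blank.

7. Make pools of twenty, balancing litters and collection days between the groups, and freeze them in equal, minimal volumes.

8. Extract and run the pools in random order, treating each pool as one replicate.

Go ahead with the sort, and commit all the pooled embryos to the lipid analysis.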